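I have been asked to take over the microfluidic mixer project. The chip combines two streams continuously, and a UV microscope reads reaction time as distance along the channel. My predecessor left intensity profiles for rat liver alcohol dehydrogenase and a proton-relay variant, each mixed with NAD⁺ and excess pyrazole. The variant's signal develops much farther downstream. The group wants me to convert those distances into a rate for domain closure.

Distance gives me time, but the time for what? After binding, pyrazole still has to lose a proton and form an adduct. That chemistry is first-order, so excess ligand cannot hurry it, and a damaged relay could make it the bottleneck.

My test is that closure, if it precedes trapping, must have the same rate constants whichever trap follows. I will add runs with trifluoroethanol, which deprotonates without an adduct, and caprate, which is already ionized. Enzyme goes in one inlet and NAD⁺ plus trap in the other. I will vary both ligands, image tryptophan quenching (295 nm excitation, 320–340 nm emission), and repeat everything with wild type.

If only pyrazole shows a large loss in saturating rate, I should blame its chemistry. If all three agree, the inherited profiles will do.

For closing and reopening constants, I will fit the fastest trap's profiles globally by numerical integration, with a separate brightness for each enzyme species. These remain model-dependent estimates, since that trap may still partly limit the rate and support for the approach is narrow.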